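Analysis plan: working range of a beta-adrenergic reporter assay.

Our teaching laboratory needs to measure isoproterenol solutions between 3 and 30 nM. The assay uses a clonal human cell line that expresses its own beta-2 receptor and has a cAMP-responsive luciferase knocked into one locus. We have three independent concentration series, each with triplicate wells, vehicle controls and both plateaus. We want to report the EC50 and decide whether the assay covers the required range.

The existing curves will be analyzed directly. Sensitivity can be badly understated when receptor and reporter are transiently co-transfected, probably because plasmid numbers differ among cells. Here both genes are chromosomal in a clonal line, so no rebuilding is needed.

For each run, we will fit Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), where c is concentration and h is the Hill slope, and then report the geometric mean EC50. The assay will be accepted if 3 to 30 nM produces graded signals exceeding the vehicle mean plus three standard deviations.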